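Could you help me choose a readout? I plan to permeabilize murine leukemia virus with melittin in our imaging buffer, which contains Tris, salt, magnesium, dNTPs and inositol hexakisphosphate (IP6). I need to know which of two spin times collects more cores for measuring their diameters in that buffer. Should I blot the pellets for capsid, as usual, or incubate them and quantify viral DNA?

Counting structures becomes risky when the count is taken to show that they work, since working can require more than surviving. Your buffer is a case in point. IP6 preserves these cores, but with dNTPs alone they make little DNA, and efficient synthesis takes millimolar ribonucleotides, such as 6.7 mM ATP or CTP.

You, however, are asking only how much material reaches the bottom of the tube. The cores may well be nearly idle, and that cannot change which spin collects more. Keep your buffer, split one preparation between the two spins, and compare the fraction of input capsid in each pellet by blotting.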